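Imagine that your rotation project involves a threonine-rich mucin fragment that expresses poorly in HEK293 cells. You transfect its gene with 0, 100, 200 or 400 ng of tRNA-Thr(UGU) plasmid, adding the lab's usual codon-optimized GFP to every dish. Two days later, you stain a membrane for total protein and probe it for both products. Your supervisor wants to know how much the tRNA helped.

Put total protein in your denominator. Take mucin over total protein in each lane, and divide that by the same quantity in the dish without added tRNA. Now do it again for GFP, and show your supervisor both curves.

Why not simply take mucin over GFP? After all, nearly every threonine codon in that GFP ends in C, and your decoding table assigns those to a different tRNA. Well, you should expect GFP to rise anyway. Threonine tRNAs are scarce in these cells, and optimizing a gene does nothing to increase their supply. A modified wobble uridine may let this tRNA read those codons, although that idea is borrowed from yeast.

Suppose mucin rises eightfold and GFP doubles. Your ratio says fourfold, and nothing about it looks wrong.

Other tRNAs may leave GFP alone, and other cell lines need their own test. So titrate the reporter without the mucin as well, average independent transfections to handle delivery, and let GFP serve as a normalizer only after you have seen it stay level.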